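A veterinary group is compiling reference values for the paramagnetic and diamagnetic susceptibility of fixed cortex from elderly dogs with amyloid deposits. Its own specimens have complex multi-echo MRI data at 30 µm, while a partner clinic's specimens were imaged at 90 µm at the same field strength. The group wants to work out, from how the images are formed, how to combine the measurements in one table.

An image of voxel width h samples spatial frequencies up to k = 1/(2h). Tripling h therefore keeps only the central third of k-space along each axis, diluting small deposits and undersampling their fields.

Let S be the complex data, C the coarsening, and R the reconstruction through DECOMPOSE-QSM. Because R is nonlinear, in general

R(C(S)) ≠ C(R(S)).

Averaging finished maps gives the right-hand side, but a coarse scan gives the left. Nothing requires the components to keep their means or shrink together. In fixed amyloid mouse cortex, coarsening from 30 to 90 µm raises the paramagnetic mean P and lowers the diamagnetic magnitude D, imitating iron gain.

It follows that the group must compute R(C(S)). Crop the denoised fine data to 45, 60 and 90 µm at constant field of view. Rerun unwrapping, background removal, per-echo inversion and decomposition, holding physical kernel sizes constant. Plot net susceptibility, P, D and D/(D+P) against h in matched, vessel-free regions, since the canine trend is not established. Pool only the 90 µm values, and label the table with that resolution.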